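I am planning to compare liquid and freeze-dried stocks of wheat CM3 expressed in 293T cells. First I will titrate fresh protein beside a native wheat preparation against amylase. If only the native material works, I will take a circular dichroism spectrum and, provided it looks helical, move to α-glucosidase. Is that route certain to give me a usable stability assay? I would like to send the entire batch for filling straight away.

It is the right route, but success is not assured, so hold back the batch until a small pilot passes.

CM3 from 293T cells does inhibit α-glucosidase, while leaving commercial α-amylase and trypsin uninhibited. That makes α-glucosidase the first alternative to try. However, neither this activity nor a helical spectrum proves a correct fold, and you still need to show that the signal falls when your protein deteriorates.

Include matched buffer and a mock purification in the initial titration. Record the spectrum in 10 mM sodium phosphate without NaCl, using a 1 mm cell at 190–260 nm. If there is little helix, address folding first.

Otherwise, divide a fresh aliquot and deliberately damage half, for instance by extended heating. Titrate both halves against α-glucosidase with the same controls, your drying excipients alone, and a known inhibitor. Equal curves would mean you have not demonstrated sensitivity to damage.

Send the batch for filling when the fresh half inhibits dose-dependently, the damaged half inhibits less, and the negative controls show no inhibition.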